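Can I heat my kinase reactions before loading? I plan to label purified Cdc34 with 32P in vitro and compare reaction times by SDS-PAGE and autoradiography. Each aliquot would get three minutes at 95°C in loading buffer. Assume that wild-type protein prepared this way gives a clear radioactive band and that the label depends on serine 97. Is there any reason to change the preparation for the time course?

Go ahead and heat them. The trouble with this site arises when yeast cells are extracted in hot SDS for a phospho-specific western. That blot comes out blank, although glass-bead lysates give a band.

You are measuring radioactivity in purified protein, and by your own premise the serine 97 label is still detectable after the exact heating you intend to use. There is no missing signal to recover. Give every aliquot the same three minutes at 95°C, load equal amounts of Cdc34, and quantify an unsaturated exposure.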